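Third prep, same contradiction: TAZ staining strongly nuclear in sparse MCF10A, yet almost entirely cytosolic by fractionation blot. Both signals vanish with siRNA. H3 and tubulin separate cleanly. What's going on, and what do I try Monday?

TAZ is most likely leaking out of the nuclei during fractionation. Much of it is soluble or loosely bound, so it can escape within minutes of lysis, whereas fixation traps it. H3 stays bound to DNA and cannot reveal that loss. Leakage varies between labs, and ordinary fractionation often works, so confirm it in your prep.

The other candidate is real relocalization during harvest, since trypsinization and detachment activate LATS and drive TAZ out.

On Monday, use matched sparse cultures:

1. Fix one coverslip directly, and treat another with your lysis buffer for the usual time before fixing. Loss of nuclear TAZ with DAPI intact points to extraction.
2. If TAZ survives that, suspect the harvest. Rinse with ice-cold PBS and lyse on the dish, without trypsin.
3. Run your usual prep with and without DSP, a cleavable crosslinker that can hold YAP on chromatin and may do so for TAZ. Treat rinsed cells with fresh 1 mM DSP in PBS for 30 minutes at room temperature, quench with 30 mM Tris pH 8.0 for 15 minutes and rinse. Omit reducing agents until heating in sample buffer with DTT.
4. Alongside, try about 25 to 50 µg/mL digitonin in isotonic buffer on attached cells for five minutes on ice. Collect the cytosol, rinse once and take the remainder into SDS buffer. Use the lowest dose that releases GAPDH.
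5. Load equal cell equivalents, including washes, and add a soluble nuclear marker such as PCNA. Recheck tubulin carryover after DSP.

Even digitonin can let TAZ escape through nuclear pores. If neither prep matches your staining, quantify nuclear to cytoplasmic ratios by imaging, which your siRNA already validates. Support that with CTGF and CYR61 qPCR, using dense cultures as the comparison.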